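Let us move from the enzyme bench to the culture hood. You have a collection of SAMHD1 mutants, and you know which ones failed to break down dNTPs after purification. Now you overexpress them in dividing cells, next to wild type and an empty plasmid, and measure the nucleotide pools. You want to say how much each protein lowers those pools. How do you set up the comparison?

Choose a catalytic-site mutant, such as D207N, as your null, and match its expression to the rest. Failure in a tube is insufficient grounds for that job, because a mutant with faulty regulation may still work when overexpressed. Expect the allosteric mutant D137A to land between empty plasmid and wild type. To place each mutant, divide its drop from the empty-plasmid level by the drop that wild type produces. Your null should give roughly zero. Experience differs among laboratories, so test that ordering in your own cells with repeated transfections.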